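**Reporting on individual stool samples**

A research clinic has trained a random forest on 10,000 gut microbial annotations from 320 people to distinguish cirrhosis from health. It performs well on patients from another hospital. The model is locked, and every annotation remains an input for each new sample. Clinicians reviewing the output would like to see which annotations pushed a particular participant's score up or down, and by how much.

Most analysts would first try SHAP values, and here that is the right choice. They divide an individual prediction into signed contributions from its inputs.

Caution is needed when importance scores are cut at a knee in several training splits and only features passing every time are kept. One missed cutoff then eliminates a feature, and SHAP can leave an empty list where Gini importance averaged over about 20 forests retains candidates at similar accuracy. Repeated pruning can also shed informative features unnoticed when classes separate easily, which makes earlier rounds worth inspecting. Evidence across laboratories is mixed, so anyone building such a list should compare the metrics' selection frequencies on the same splits.

This clinic's model is locked and keeps all its inputs. Nothing is pruned or intersected, so the usual procedure applies.

1. Process the new sample exactly as the training samples were processed, preserving the column order.
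2. Choose a representative background set from the training data, and use it for every report.
3. Run a tree SHAP explainer on the locked forest with that background, explaining the predicted probability of cirrhosis.
4. Verify that the baseline plus the sum of all contributions equals the participant's predicted probability, within numerical tolerance.
5. Display the largest positive and negative contributions with their measured abundances. Combine the others into one remainder so that the total still adds up.
6. State on the report which population the baseline represents.

Tell readers that correlated annotations may share credit, so a small contribution does not show that a function is biologically unimportant. The values describe this model's behavior and do not establish causes of disease.

Gini importance could not answer the clinicians' question. It supplies one unsigned number per annotation for the whole forest and would give every participant the same explanation.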